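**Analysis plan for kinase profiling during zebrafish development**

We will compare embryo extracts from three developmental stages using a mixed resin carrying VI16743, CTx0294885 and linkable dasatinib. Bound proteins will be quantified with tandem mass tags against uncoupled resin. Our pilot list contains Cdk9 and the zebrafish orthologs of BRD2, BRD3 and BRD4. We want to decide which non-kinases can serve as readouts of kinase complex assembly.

We will exclude the BET orthologs from those readouts and provisionally classify them as direct binders. Each of these dissimilar ligands enriches human BRD2, BRD3 and BRD4 together, and bromodomain binding needs no obvious acetyl-lysine mimic. Assigning them to Cdk9 would ignore its independent capture and leave Brd2 and Brd3, which lack the recruiting motif, unexplained.

Because this rests on enrichment, we will test it in embryo extract with separate BET inhibitor and Cdk9-selective inhibitor titrations. Displacement by the former, with retention as the latter removes Cdk9, will support direct binding.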